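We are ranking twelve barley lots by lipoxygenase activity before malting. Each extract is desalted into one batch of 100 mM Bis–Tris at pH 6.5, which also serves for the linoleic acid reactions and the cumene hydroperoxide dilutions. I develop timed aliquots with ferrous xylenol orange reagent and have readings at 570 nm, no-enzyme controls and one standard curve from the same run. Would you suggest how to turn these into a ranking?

Your single curve is sufficient. Separate curves become necessary when samples differ in buffer or pH, because these alter the color response even in strongly acidic reagent. Your extracts, reactions and standards share one buffer at one pH, and all the lots act on the same substrate, so you can proceed in the ordinary way.

Fit a line to the straight part of the standard curve. Convert each reading using concentration = (sample absorbance − no-enzyme control absorbance) / slope. If a sample lies above the linear range, repeat it after dilution in the same Bis–Tris and allow for the dilution.

Next, plot concentration against time for each lot and take the initial rate from the early linear portion. Express the rates per gram of grain extracted, then rank the lots, using replicate extracts to judge whether close neighbors really differ.

Report the values as cumene hydroperoxide equivalents. Linoleic hydroperoxide gives somewhat less color than that standard, so absolute amounts will be a little low, but a common factor leaves the order unchanged.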